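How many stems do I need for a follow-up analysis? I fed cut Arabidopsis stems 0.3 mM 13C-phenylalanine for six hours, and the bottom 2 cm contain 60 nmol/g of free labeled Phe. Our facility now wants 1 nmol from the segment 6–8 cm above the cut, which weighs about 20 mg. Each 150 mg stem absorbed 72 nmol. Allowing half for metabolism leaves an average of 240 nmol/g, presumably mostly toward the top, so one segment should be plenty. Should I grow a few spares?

Best answer: Your readings arise as the feed passes first through the lignifying base, which apparently captures and consumes much of the Phe. Expect 20–30 times less free label above the first 2 cm, even though native Phe is evenly distributed. Your subtraction overshoots because uptake gives only a ceiling, and feeding itself seems to accelerate consumption.

Plan on 2–3 nmol/g. Collecting 1 nmol then takes up to 0.5 g, or about 25 segments, before extraction losses. Evidence for this ratio is limited, so assay one pooled upper sample before sowing.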